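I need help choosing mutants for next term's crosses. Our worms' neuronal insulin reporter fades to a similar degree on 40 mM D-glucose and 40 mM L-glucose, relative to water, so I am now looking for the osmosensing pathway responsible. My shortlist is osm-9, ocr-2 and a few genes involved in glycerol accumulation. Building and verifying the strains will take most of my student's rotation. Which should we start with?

Hold the crosses until you have run a sorbitol comparison. Your shortlist assumes an osmotic cause, which your data have not established. L-glucose escapes metabolism but keeps the chemistry of glucose, and it can lower this kind of reporter where an equal concentration of sorbitol does not.

Have your student place L4s of the existing strain on water, sorbitol, L-glucose and D-glucose plates for 24 hours, with all solutes at 40 mM. Replicate on separate days, and repeat on killed bacteria, since live ones can use sorbitol and D-glucose. Put confidence intervals on sorbitol versus water and on each glucose versus sorbitol.

Let that result choose the strains. If all three solutes cause similar fading, your shortlist is reasonable, and osm-9 is a sensible start. If the glucoses clearly outdo an inactive sorbitol, look instead for responses to glucose that do not require its breakdown. Glycation is one untested possibility and would need its own experiment. If sorbitol lands in between, both causes may contribute, so try a chemically unrelated osmolyte before committing the rotation.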